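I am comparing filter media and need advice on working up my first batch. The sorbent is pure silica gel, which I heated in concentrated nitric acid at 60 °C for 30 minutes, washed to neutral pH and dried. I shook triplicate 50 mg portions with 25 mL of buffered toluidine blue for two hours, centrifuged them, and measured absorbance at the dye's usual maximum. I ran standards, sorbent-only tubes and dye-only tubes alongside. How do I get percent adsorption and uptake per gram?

Your single-wavelength readings are suitable for the standard calculation. Hot nitric acid is a concern when the sorbent is biochar, because oxidized char can release soluble brown fragments even after washing. Those apparently bind dye and move its band to longer wavelengths, which a sorbent blank cannot correct. Pure silica gel has no carbon framework to break into such fragments, so you can proceed as usual.

1. Subtract the buffer reading from your standards and fit absorbance against concentration in mg/L. Use only the linear range, since toluidine blue aggregates at higher concentrations.
2. Subtract the mean sorbent-only reading from each test reading. This accounts for background, including slight scattering from fine silica. Subtract the buffer reading from the dye-only tubes.
3. Convert each corrected absorbance to concentration using C = (A − b)/k, where k is the calibration slope and b is its intercept. If a sample lies above the linear range, dilute it and its blank equally in buffer, reread them, and multiply the result by the dilution factor.
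4. Take the mean concentration of the dye-only tubes as C0, since they went through the same handling. Call the concentration in each test supernatant Cf.
5. Calculate percent adsorption for each tube as 100 × (C0 − Cf)/C0.
6. Calculate uptake as q = (C0 − Cf) × V/m. With V = 0.025 L and m = 0.050 g, multiply the concentration difference in mg/L by 0.5 L/g to obtain mg/g. Use the actual weighed masses if they differed.
7. Give the mean and standard deviation of the triplicates, together with the buffer, pH, temperature, dose and starting concentration.

Describe the result as uptake after two hours under those conditions. To call it equilibrium uptake, you would need a time course showing that the concentration had stopped falling.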